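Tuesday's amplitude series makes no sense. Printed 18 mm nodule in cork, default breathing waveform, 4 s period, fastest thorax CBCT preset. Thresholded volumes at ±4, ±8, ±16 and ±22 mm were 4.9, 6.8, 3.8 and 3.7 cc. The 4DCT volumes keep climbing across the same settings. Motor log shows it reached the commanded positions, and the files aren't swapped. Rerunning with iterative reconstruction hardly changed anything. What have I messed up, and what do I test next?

Probably nothing is broken. This looks like the fast scan collapsing to the end-exhale position. Default waveforms often linger at exhale, and a fast scan sees the rest of the path from only a few angles, so it reconstructs as faint streaks below your threshold. The loss is abrupt, and iterative reconstruction can't supply the missing views. 4DCT sorts by phase, so it keeps the envelope.

Your nodule is 3.05 cc, and the swept volumes should be about 5.1, 7.1, 11.2 and 14.2 cc. The first two results fit, while the last two are barely above a stationary nodule, as expected after collapse.

I'd test in this order:

1. Reopen the ±16 and ±22 mm scans in a coronal view, windowed tightly around cork, and plot a profile along the motion. A bright blob at exhale with a faint tail supports this explanation. Check whether your segmentation discarded a second island or rescaled its threshold.
2. Overlay beam-on time on the motor log. Reaching a position doesn't mean it was imaged, although a scan of about 6 s should cover a full 4 s cycle.
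3. Scan ±16 mm with the slowest preset, ideally near 60 s. It should recover close to the 4DCT maximum intensity projection (MIP) volume. If it stays small with a smooth tail, it's dwell time and thresholding.
4. Repeat ±16 mm on the fast preset, starting at four phases 1 s apart. Expect little change, since starting phase matters mainly when a breath outlasts the scan.
5. Switch to a pure sinusoid, which should restore much of the fast-scan volume and give two similar lobes on the slow scan. If anything still looks odd, scan the nodule parked at each extreme to check visibility and positioning.
6. Run the original waveform at ±10, ±12 and ±14 mm to locate the drop. It may begin once travel exceeds the diameter, but that rule is uncertain, so measure it.

Compare CBCT with the 4DCT average using the same threshold, keep the MIP as your envelope reference, and record superior-inferior length as well as volume. If no scan or threshold recovers the envelope, use 4D CBCT or fluoroscopy to measure excursion.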